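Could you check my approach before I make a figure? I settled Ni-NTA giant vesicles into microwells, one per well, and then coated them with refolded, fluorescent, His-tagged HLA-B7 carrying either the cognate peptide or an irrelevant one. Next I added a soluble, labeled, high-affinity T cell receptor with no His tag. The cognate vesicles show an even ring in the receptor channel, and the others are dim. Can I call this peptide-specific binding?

Yes, your comparison supports that reading. Labeled class I protein can mislead when coated membranes meet, because it may bind itself across the gap and form a bright patch. With one vesicle in each well, you have no such interfaces.

Measure the mean rim intensity in both channels, subtract local background, and divide the receptor signal by the HLA signal to allow for differences in coating. Compare the two peptides at the same receptor concentration and microscope settings, and plot the mean from each independent preparation.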